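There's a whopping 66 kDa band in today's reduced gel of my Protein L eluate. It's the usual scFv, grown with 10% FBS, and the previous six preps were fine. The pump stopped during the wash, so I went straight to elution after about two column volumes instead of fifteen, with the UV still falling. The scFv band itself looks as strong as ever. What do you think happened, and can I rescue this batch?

That band is almost certainly bovine serum albumin left over from the short wash. Medium with 10% FBS contains a few mg/mL of it, and the falling UV shows it was still coming off when you eluted. Your scFv is probably fine, and the batch should be easy to rescue.

Neutralise the eluate if you haven't already, then dilute it about fivefold in PBS or buffer exchange it, checking that the pH is 7 to 7.5. Clean and re-equilibrate the Protein L column, confirm the pump runs properly, and reload. Wash for the full fifteen column volumes, or longer if the UV isn't flat. Elute as usual, straight into about a tenth volume of 1 M Tris, pH 8 to 8.5.

Run the load, flowthrough, wash and eluate beside a BSA lane, and keep everything until you've seen the gel. The 66 kDa band should move to the flowthrough. If a little persists, add a wash with 0.5 M NaCl. If your scFv dislikes repeated acid exposure, use size exclusion on Superdex 75 instead, though any scFv dimer will run close to albumin. A spin concentrator won't separate them cleanly.

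Measure the concentration again afterwards, since albumin will have inflated the current A280.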